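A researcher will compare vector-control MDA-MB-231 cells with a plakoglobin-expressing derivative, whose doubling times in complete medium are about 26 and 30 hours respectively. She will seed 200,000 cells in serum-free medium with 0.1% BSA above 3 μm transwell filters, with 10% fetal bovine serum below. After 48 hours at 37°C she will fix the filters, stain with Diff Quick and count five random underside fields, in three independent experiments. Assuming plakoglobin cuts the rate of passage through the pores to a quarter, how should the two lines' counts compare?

Let's follow a cell from the upper chamber to the final count. It has to attach, squeeze through a pore and remain on the underside, where it meets serum and can divide. Our count therefore includes both migrants and their descendants.

How much can unequal growth add? Over 48 hours, controls could multiply about 3.6-fold and plakoglobin cells about 3.0-fold. Even if both grew at full speed throughout, that would turn a fourfold difference into only about 4.7-fold. Cells actually arrive gradually and start without serum, so roughly 4.4-fold is more realistic. Growth inflates both counts, but most of it cancels in the ratio.

Next, could the controls run out of cells above, or fill the space below, letting the slower line catch up? That would require a substantial share of the 200,000 to cross. It would be a serious worry with 8 µm pores over two days, but 3 µm pores force severe nuclear deformation, so we expect only a minority to get through. The serum gradient will fade with time, but similarly for both lines. A nearly confluent control underside would be the sign that we had underestimated passage.

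Finally, some cells may die after squeezing through, or drop into the lower well. To erase the effect, the controls would have to suffer far greater losses than the plakoglobin cells, and nothing here suggests that for these adherent lines. We do need the usual swabbing of the upper surface, and should count nucleated cells, since cytoplasmic protrusions can cross these pores while the nucleus stays behind.

So we expect the plakoglobin line to give about a quarter of the control count, probably slightly less, at roughly 21 to 25 cells for every 100 controls. That four- to fivefold difference would mainly reflect reduced passage, with slower proliferation contributing only a little.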